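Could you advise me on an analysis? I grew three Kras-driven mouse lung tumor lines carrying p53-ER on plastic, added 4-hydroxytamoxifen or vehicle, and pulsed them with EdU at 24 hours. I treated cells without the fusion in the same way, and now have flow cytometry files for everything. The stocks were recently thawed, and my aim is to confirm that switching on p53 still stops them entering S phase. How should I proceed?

These data arise because cells copying their DNA incorporate EdU, so arrest lowers the labeled fraction. Plastic can mislead when the question is whether p53 kills tumor cells, since apoptosis may appear only in 3D. Reports on that are mixed, so compare formats if you ever ask about killing.

Your question concerns arrest, which monolayers detect adequately. Use the files you have. Gate single cells, calculate the EdU-positive percentage, and compare treatment with vehicle for each line. A drop that is absent from cells without the fusion confirms that the switch works.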